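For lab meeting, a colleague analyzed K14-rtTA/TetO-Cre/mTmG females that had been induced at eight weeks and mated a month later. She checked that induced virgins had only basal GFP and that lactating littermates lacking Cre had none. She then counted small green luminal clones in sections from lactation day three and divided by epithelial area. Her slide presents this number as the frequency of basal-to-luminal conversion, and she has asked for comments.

The counting is useful, but the slide should call these clones probable driver leak. During pregnancy, this transgene combination can produce Cre in luminal cells without any doxycycline. Neither of her controls could reveal that. The virgins were never pregnant, and the littermates had no Cre to express.

She needs animals that have both the complete genotype and the pregnancy, with doxycycline as the only omission. They should be collected on lactation day three at the same parity, then sectioned and scored exactly as before, including clone sizes and the percentage of luminal cells labeled. Little has been documented about how frequent the leak is, so these animals must supply the baseline.

The revised slide should plot clone density with one point per mouse and show the induced mean less the never-induced mean. Her entire signal may disappear in that subtraction. If some survives, she should follow it up by labeling nearly all luminal cells and looking for dilution through pregnancy, since a few luminal cells marked at induction could also explain a remainder.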